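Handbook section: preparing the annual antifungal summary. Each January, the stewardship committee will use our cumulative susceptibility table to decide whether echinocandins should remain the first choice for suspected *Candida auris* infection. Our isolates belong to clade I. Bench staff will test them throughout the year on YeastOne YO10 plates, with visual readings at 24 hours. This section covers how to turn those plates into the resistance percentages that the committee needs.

1. Read any wholly pink caspofungin row by growth while the plate is still on the bench. Record the lowest concentration that cuts growth by about half compared with the drug-free well. Color falsely makes about a third of clade I *FKS1* wild types resistant, which could steer the committee away from useful drugs. Growth reading corrects most of these errors.

2. Score anidulafungin and micafungin by color for every isolate, and flag either MIC above 0.25 mg/L as a possible mutant. Real mutants also give wholly pink caspofungin rows, and neither caspofungin endpoint catches them all.

3. Keep the usual endpoints elsewhere in the echinocandin rows. When caspofungin changes color, take the first purple or blue well, regardless of later pink. All-pink anidulafungin and micafungin rows stay color readings because judging growth misses more resistance.

4. Store the endpoint beside each MIC. Growth reading is subjective and off-label, and a change of endpoint could be mistaken for a change in resistance.

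5. Classify the wholly pink rows using all three drugs. A growth MIC at or below 0.5 mg/L with no flag suggests an artifact, so tabulate that MIC. Undiminished growth with high companion MICs supports resistance, so retain that call.

6. Consider gradient strips or *FKS1* sequencing for conflicting results, anidulafungin or micafungin at a borderline 0.5 mg/L, previous echinocandin exposure or poor response. The plate alone may not settle these cases.

7. Validate before compiling the table, since reliability from one laboratory to another is unproven. Give two blinded readers sequenced wild types and mutants, with all-pink examples of both. If each reader clears most all-pink wild types and flags every mutant, calculate the percentages from these readings. If not, obtain confirmatory results for all-pink isolates and use those.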